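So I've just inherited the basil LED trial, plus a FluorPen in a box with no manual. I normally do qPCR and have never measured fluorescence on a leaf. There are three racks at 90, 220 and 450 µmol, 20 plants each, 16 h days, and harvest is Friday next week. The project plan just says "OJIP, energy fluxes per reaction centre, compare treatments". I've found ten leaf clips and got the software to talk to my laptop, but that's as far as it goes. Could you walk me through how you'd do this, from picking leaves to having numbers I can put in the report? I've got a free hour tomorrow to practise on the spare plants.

Measure all racks in one morning before harvest, with identical settings.

1. Tomorrow, select OJIP and try increasing pulse intensities on fresh dark-adapted spots until Fv/Fm plateaus, usually near 3,000 µmol. Healthy leaves give about 0.80 to 0.84. Practise exporting too.
2. On the day, clip each plant's youngest fully expanded leaf, avoiding the midrib, with shutters closed for 30 minutes.
3. Seat the probe, open the shutter, measure once and log the plant. Six batches, mixing racks, take about four hours.
4. Export raw traces, Fv/Fm, ABS/RC, TRo/RC, ETo/RC and DIo/RC (absorption, trapping, electron transport and dissipation per centre).
5. Growth light can change energy sharing between centres (connectivity), creating or reversing flux differences. Using readings at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), multiply each trace's fluxes (with F50 as Fo) by 1 + C:
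   - VJ = (FJ − F50)/(Fm − F50)
   - W = (F100 − F50)/(FJ − F50)
   - WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
   - C = (WE − W)/[VJ × W × (1 − WE)]
6. Report means and standard deviations, noting there was one rack per treatment. The correction is debated, so show both versions and flag disagreements.

Take SPAD readings if possible, because leaf greenness also shifts these fluxes.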